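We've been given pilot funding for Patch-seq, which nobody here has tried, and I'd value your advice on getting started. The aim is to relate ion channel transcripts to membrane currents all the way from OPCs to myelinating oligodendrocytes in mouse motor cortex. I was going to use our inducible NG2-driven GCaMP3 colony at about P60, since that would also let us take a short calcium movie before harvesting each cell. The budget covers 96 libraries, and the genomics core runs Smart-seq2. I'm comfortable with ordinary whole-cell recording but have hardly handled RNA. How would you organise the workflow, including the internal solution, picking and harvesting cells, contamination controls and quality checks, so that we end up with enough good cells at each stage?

I'd first arrange another way to find myelinating cells. In NG2-driven GCaMP3 mice, fluorescence tends to fade with maturation, so green cells are likely to be OPCs or premyelinating cells even months after induction. A linear I–V curve won't establish maturity, as premyelinating cells already have one. Induce at least four to six weeks ahead and, since the bias may vary between colonies, fill some green cells with biocytin and look for MBP-positive internodes before spending libraries. If few have them, add a tdTomato reporter, checking that it stays bright in mature cells, or target unlabelled oligodendrocytes, confirming by fill.

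1. Allocate about 12 libraries to a trial, 12 to controls, and 24 each to OPCs, premyelinating and myelinating cells, across at least six mice. Premyelinating cells are scarce overall at P60, but green cells with linear curves are good candidates. Consider P21 to P30 if you find too few.

2. Keep dedicated RNase-free reagents, bake the glass, clean the holder and wire, and change gloves often.

3. Start with an internal containing, in mM, 125 potassium gluconate, 10 KCl, 10 HEPES, 0.2 EGTA, 4 MgATP, 0.3 NaGTP and 10 phosphocreatine, at pH 7.3. Add 20 µg/ml glycogen, 20 µM Alexa 594 and, on the day, 0.5 U/µl RNase inhibitor. Recheck osmolarity afterwards.

4. Take the movie before patching. Use 4 to 6 MΩ pipettes holding about 1 µl, record for five to ten minutes, and photograph the fill. Count a cell as myelinating only if you see sheaths.

5. Aspirate gently and withdraw slowly with the nucleus, which improves yield. Expel into about 4 µl of the core's lysis buffer, spin, freeze on dry ice and store at −80°C.

6. Include internal-only blanks, sham harvests from neuropil and a 10 pg RNA positive control. Shams matter particularly because surrounding myelin contains Mbp and Mobp mRNA.

7. Harvest roughly twice what you need and ask the core to screen cDNA before library preparation, looking for a peak around 1.5 to 2 kb. Mix stages across batches and aim for one to two million reads each.

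8. Confirm stages with Pdgfra and Cspg4, Enpp6 and Bcas1, then Mog and Opalin, and flag neuronal or astrocytic contamination.

Sequence the trial before collecting the rest. Channel transcripts often drop out, so plan your main comparisons between stages.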